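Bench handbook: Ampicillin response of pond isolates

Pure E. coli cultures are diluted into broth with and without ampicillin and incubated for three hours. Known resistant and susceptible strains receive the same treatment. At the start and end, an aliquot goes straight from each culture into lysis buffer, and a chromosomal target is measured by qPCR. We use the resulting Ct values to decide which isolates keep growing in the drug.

1. Compare each isolate's DNA increase with and without ampicillin, because multiplication is what this assay measures. At near-perfect amplification efficiency, fold increase = 2^(starting Ct − final Ct).
2. Accept a low treated signal as inhibited growth. That reading becomes unsafe when ampicillin-exposed cells receive PMAxx with Gram-negative enhancer, which can silence resistant cells while live and heat-killed controls look normal. Our aliquots go directly into lysis buffer without a viability dye, so there are no enhancer conditions to compare.
3. Require clear growth in the drug-free tube and a negative no-template reaction. A stalled culture says nothing about the antibiotic, and contaminating DNA distorts the ratios.
4. Check that the resistant reference multiplies in ampicillin and the susceptible reference is inhibited. Repeat the run if either fails, since the drug or inoculum may be wrong.
5. Report isolates that keep pace with their untreated culture as presumptively resistant, and strongly inhibited ones as presumptively susceptible. Resolve intermediate responses by broth microdilution, because three hours may miss slow growth.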